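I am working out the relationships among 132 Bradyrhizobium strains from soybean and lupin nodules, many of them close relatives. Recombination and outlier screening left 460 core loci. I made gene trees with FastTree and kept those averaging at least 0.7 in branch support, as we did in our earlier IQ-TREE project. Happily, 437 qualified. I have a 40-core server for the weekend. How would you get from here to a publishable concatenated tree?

Your 0.7 came from an IQ-TREE project, but you applied it to FastTree scores, and 95% of loci passed. FastTree's SH-like supports are typically far higher than SH-aLRT supports from IQ-TREE, possibly because its fixed model fits less well. Among such close relatives, IQ-TREE might pass only around half.

Spend the first part of the weekend rescoring all 460 loci, 40 at a time, with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Allow several times your previous runtime, and limit the candidate models with `-mset` if needed. Add up each tree's internal supports, divide by the number of internal branches, including those scoring zero, and divide by 100. Look at the distribution, then select at 0.7.

Give the concatenated survivors to IQ-TREE for model selection and several independent searches. Also infer a tree from the full 460 and report any conflicts, because stricter selection does not necessarily improve accuracy. Your paper should give the program, models and proportion retained next to the cutoff.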